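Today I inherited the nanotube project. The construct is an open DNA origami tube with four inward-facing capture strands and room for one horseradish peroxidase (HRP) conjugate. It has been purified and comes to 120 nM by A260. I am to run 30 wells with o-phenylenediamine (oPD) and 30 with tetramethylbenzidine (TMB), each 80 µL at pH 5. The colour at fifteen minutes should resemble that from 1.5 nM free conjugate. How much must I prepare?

My instinct is to dilute to 1.5 nM, but A260 tells me only how many tubes I have. Some may be vacant despite the four strands, and an enzyme inside might work more slowly. Tubes like mine can fall about fivefold short with oPD and further with TMB.

I cannot simply multiply by five, either. HRP in well-loaded closed cages can turn over ABTS roughly nine to ten times faster than free enzyme at pH 7.5. Experience differs among labs, and which difference in setup matters is untested. I need my own number for each substrate.

1. I will make small independent loadings and try 0.15, 0.45, 1.5, 7.5, 15, 30 and 60 nM.
2. My reference will be 1.5 nM conjugate plus empty tubes unable to capture it. I will keep pH, salts, peroxide and any solvent from the TMB stock identical.
3. I will also load and purify tubes with no capture strands. If they give appreciable colour, I must improve the cleanup before trusting any rates.
4. After subtracting blanks, I will divide each initial slope by its molar concentration. The tube value over the free value is r.
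5. My working concentration will be 1.5 nM / r. Vacant tubes are already included, although r cannot separate vacancy from slower catalysis.
6. I will check that this concentration really gives the desired colour at fifteen minutes.
7. Each substrate then needs its concentration in nM × 80 × 30 / 1000 pmol. I will total both, add pilots and repeats, and divide by recovery to get the scaffold requirement.

For a provisional downside budget, r = 0.2 means 7.5 nM and 18 pmol for oPD. Allowing 10–20 times the reference for TMB means 36–72 pmol, which is only a planning guess. Both figures get replaced once I have slopes.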